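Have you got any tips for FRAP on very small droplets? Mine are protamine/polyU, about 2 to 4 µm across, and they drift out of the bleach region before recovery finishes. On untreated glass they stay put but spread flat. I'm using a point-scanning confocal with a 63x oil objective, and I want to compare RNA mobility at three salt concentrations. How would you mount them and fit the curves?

I'd use a coverslip that is passivated but slightly sticky. Try 1 mg/mL BSA for 30 minutes, rinse with sample buffer, and seal the droplets in with a 120 µm spacer, since evaporation drives drift. Let them settle for 15 to 20 minutes. If they still spread, use PEG-silane with about 1% biotin-PEG, then streptavidin and a trace of biotinylated RNA as a tether.

1. Label about 1% of the polyU, and keep droplet age, size and temperature matched across salts.
2. Bleach a central spot under 1 µm in the largest droplets, for less than a tenth of the recovery half-time.
3. Record ten prebleach frames and five to ten half-times of recovery, for about 15 droplets per salt across three preparations.
4. Correct residual drift with StackReg in Fiji, subtract background, and normalize to prebleach intensity and an unbleached neighbour.
5. Fit each curve to I(t) = I0 + A(1 − exp(−t/τ)) and compare half-times, τ ln 2.

Bleaching consumes much of a small droplet's fluorescence, so divide the spot signal by the whole-droplet signal before claiming an immobile fraction. Any diffusion coefficient will only be apparent unless you use a finite-sphere model. If spot bleaching proves impractical, bleach whole droplets, remembering that this also measures exchange with the dilute phase.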